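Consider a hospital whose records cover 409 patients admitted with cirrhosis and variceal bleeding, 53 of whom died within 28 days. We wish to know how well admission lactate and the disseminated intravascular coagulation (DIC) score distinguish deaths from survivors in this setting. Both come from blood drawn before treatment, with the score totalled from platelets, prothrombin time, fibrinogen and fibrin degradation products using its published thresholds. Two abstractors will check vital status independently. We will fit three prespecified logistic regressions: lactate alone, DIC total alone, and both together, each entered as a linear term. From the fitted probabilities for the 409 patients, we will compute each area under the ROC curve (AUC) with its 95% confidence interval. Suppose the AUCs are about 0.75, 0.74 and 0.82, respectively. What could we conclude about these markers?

Each marker alone distinguishes deaths from survivors moderately well, and the combination appears to do better, suggesting that they carry complementary information. An AUC of 0.82 means that a randomly chosen patient who died receives a higher predicted risk than a randomly chosen survivor 82% of the time.

Evaluating a model on the patients used to fit it can flatter it, but with 53 deaths and two prespecified linear terms, the inflation should be roughly 0.01 or less, well below the gain of 0.07. The single-marker models simply preserve each marker's ranking of patients. With confidence intervals of roughly ±0.07, neither marker can be called better than the other.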